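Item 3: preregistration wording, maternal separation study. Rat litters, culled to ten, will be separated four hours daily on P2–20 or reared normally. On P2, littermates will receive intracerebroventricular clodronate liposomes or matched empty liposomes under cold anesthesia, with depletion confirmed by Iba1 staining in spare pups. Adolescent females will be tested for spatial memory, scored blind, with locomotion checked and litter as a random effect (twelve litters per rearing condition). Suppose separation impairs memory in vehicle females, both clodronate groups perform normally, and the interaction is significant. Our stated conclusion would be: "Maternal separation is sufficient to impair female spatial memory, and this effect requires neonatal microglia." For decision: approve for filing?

The memory test would register a difference between separated and normally reared females, present after empty liposomes and absent after clodronate. The sentence turns this into two claims, that separation is enough to cause impairment and that microglia are needed for it. Which animals support each?

Blind scoring and the locomotor check address observer bias and altered movement. Culling standardizes litter size, and the litter term prevents siblings from counting as independent replicates. Both clodronate groups performing normally rules out a floor that conceals the deficit. With confirmed depletion and a significant interaction, the microglial claim has reasonable support within this preparation.

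But which pups experience separation alone? None do. Every impaired female would also have undergone cold anesthesia, a needle into the brain and a dose of liposomes on the day separation began. Injury and particles that phagocytes engulf can provoke a response in the very cells under study.

Doesn't the matched vehicle group take care of that? It shows that separation makes a difference among injected pups. It cannot show what separation does without the injection. Suppose the procedure primes microglia, and repeated separation then turns that priming into lasting damage. Normally reared vehicle pups would be fine, separated vehicle pups would be impaired, and clodronate would protect them. The entire predicted pattern would appear even if separation by itself were harmless. This is only a possibility, but the design cannot distinguish it from the claimed sufficiency.

Is it worth adding animals? Uninjected, unanesthetized littermates in both rearing conditions would be needed if sufficiency were the main objective. The present design, however, already answers the useful question of whether depletion prevents the separation effect, and narrowing the sentence costs nothing.

The item should be approved for filing only with the conclusion amended to read: "In female rats given intracerebroventricular liposomes under cold anesthesia on P2, maternal separation impairs adolescent spatial memory in vehicle recipients, and neonatal clodronate prevents this effect, supporting a requirement for microglia under these conditions."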